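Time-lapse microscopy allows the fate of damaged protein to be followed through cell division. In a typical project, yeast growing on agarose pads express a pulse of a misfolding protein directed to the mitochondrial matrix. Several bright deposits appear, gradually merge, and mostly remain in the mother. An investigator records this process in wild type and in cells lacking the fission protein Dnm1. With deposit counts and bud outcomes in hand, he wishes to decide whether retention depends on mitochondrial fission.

These two strains cannot settle the matter. Removing Dnm1 stops fission, but continuing fusion also turns tubules into nets. Deposits congregate there, which can offset or outweigh the expected retention defect. Their patchy distribution also defeats normalization by mitochondrial volume.

The informative strain is dnm1Δ fzo1Δ, in which blocking fusion preserves a tubular shape. Some clustering can still occur through its matrix, so include dnm1Δ mgm1Δ, where that route is thought to be broken. Always remove DNM1 before the fusion gene to avoid losing mitochondrial DNA, and retain the single mutant to show what nets do.

Establish that the tubules do not divide by filming at roughly ten-second intervals. Give a 90-minute reporter pulse, follow merging for 90 minutes or longer, and score bud inheritance in 150–300 cells of each strain. Include comparisons between mothers starting with equal numbers of deposits.

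If the double mutants merge deposits more slowly and pass them on more often, remodeling is implicated. Fission's separate contribution remains unresolved, and Mgm1's role in cristae calls for additional caution.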